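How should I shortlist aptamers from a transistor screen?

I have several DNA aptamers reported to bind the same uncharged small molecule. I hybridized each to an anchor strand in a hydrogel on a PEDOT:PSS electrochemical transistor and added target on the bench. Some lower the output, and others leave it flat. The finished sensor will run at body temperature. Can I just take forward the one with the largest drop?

**Best answer:** Repeat the screen at 37 °C before choosing. With an uncharged target, the transistor senses rearrangement of the charged DNA. Compaction lowers the output, extension raises it, and a strand already in its binding shape can bind invisibly. Since temperature alters the unbound shape, your winner could go quiet or reverse when warm, while a reject could start working.

Titrate every candidate in your final medium at, say, 18, 21, 25, 30, 35 and 37 °C. Let the baseline settle, then allow about 15 minutes per ascending concentration. Include triplicates and a nonbinding strand, and compare amplitudes only within a device.

Fit the signed change S against concentration c as S = Smax·c/(K + c), where K is the apparent dissociation constant and the plateau Smax may be negative. Choose a reproducible, dose-dependent responder at 37 °C, in either direction, and use that temperature's parameters. Discard a candidate only if it is flat at every usable temperature. Even then, it may bind.

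Evidence for reversal is narrow, so let these titrations tell you whether your sequences do it.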